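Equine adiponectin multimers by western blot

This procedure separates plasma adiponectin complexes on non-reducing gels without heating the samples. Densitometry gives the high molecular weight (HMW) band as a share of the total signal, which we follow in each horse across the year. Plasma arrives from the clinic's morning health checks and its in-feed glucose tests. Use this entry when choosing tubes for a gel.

A glucose meal can raise a horse's HMW adiponectin within two hours while the total appears unchanged, inflating the HMW share before the plasma reaches any gel.

1. Check each tube's draw time against feeding, because a steady total signal cannot establish comparability.
2. Load only plasma drawn before glucose, after at least three hours without hay or concentrates, so every lane represents rest.
3. Replace post-test tubes with pre-meal aliquots or fresh resting samples. Horses respond too differently for you to rescale the bands.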